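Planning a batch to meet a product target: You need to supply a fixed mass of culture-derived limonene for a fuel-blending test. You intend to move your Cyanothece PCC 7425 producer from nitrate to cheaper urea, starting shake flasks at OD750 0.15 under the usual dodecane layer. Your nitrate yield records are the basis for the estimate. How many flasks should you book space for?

An estimate taken straight from those records will leave you short. Dodecane scarcely slows this strain on nitrate, but on a freshly inoculated, dilute urea culture it reduces both growth and the limonene collected.

Correct the schedule first. Wash the cells twice in nitrate-free medium, start them on 1 mM urea, and leave the solvent off for the first 72 hours. Then add it at 20% (v/v). Top up with 1 mM urea on days 4 and 8. Do not combine the feeds, since exceeding 2 mM in one dose ends healthy growth sooner and leaves less biomass.

Next, correct the estimate. The later overlay recovers only part of the loss, leaving you with half the nitrate yield or thereabouts at best. Urea itself may account for that remainder, or the solvent may, so do not count on a longer wait to close it.

Calculate the minimum flask count as target mass / (0.5 × nitrate yield per litre × litres per flask). Round up, book spare places beyond that, and schedule the dodecane for day 3.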